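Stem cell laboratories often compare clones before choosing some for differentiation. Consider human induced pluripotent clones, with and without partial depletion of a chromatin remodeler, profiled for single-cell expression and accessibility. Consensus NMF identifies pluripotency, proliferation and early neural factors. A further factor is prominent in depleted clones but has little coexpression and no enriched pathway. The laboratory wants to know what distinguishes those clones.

Such a factor can arise when repression weakens and different genes escape in different cells. NMF has few components to spend, so it merges these departures into one. Discarding that component hides heterogeneity, whereas calling it a lineage invents a shared identity.

Two measurements test this explanation. Similarity is the median correlation between the highest-usage cells across the factor's top 20 genes. Dispersion is a clone's median cell-to-centroid distance in 30 principal components, calculated for clones of at least 20 cells and rank-correlated with median usage. For calibration, shuffle every gene separately, refit at the same rank, and repeat 30 times. An axis of variability should give less similarity than the shuffled factors and follow observed dispersion more closely.

The associations must survive depth matching and hold among depleted clones alone. Accessibility entropy that increases with usage provides separate support. In another donor, look for the same behavior even if the genes differ.

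This interpretation rests on one regulator in pancreatic cancer lines, so stem cells need their own checks. A factor that follows quality is technical, and mixed evidence leaves it unresolved.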